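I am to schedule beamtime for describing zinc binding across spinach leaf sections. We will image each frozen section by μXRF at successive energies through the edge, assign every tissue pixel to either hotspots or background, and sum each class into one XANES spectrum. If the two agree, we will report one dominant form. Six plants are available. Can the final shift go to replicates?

I pause at using background to confirm hotspots, since both come from one technique. Two measurements that leave out the same material can agree and still misdescribe the whole.

For that to happen, though, something must be left out. With individually chosen points, the need for a clean spectrum favours moderately enriched background. That is probably why such points can resemble hotspots while bulk XANES shows a different dominant ligand.

Here no pixel has to qualify. The faintest tissue enters the sum, and the two classes together contain the section's whole zinc signal. Added before normalisation, they already amount to its bulk spectrum, so their agreement would support a common dominant form.

I will fit both sums with the same standards and calibration, count each plant as one replicate, and give the final shift to the remaining plants.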